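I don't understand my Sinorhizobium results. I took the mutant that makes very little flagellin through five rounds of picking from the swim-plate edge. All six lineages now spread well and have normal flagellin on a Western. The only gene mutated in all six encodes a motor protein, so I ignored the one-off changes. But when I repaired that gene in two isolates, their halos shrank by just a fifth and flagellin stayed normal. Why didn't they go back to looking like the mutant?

Most likely the motor mutation only improves spreading, and flagellin was restored by the one-off changes you set aside. Picking from the edge selects for anything that moves cells through soft agar faster, so motor changes can recur even in wild type. Your repair fits that, with the motor allele explaining about a fifth of the halo and none of the flagellin recovery.

I'd consider these causes, in order:

1. Each lineage has a different suppressor in the same pathway. Many genes affect flagellin, so six lineages needn't share one. Regroup the changes by function, including those in promoters. Look at visN, visR and rem, the flagellin regulators flbT and flaF, and upstream controls such as ExoR/ExoS/ChvI, ExpR/Sin and MucR. Altered colony mucoidy would point toward that last group.
2. Your variant calling missed the suppressor. Insertion sequences and duplications are common in Sinorhizobium, so check for new junctions and coverage changes on every replicon, comparing against your starting mutant.
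3. The original lesion reverted or was compensated within the gene. This is plausible for a point mutation or insertion, though not a clean deletion. Inspect those reads first, since it takes only minutes.

For the decisive test, take the two isolates you've already repaired and revert the best remaining candidate in each. Also put that exact allele into the original mutant. A true suppressor should lower flagellin when removed and raise it when added. Score by Western at matched culture density, because flagellin expression varies with growth phase and halos also reflect growth and chemotaxis. If an allele is necessary but insufficient, add that lineage's other changes.

To check what the plates alone select, take two or three independent wild-type lineages through the same five rounds, then sequence an edge isolate from each alongside their unselected parent. Genes hit in both backgrounds, even at different positions, are probably plate adaptations and can move down your list. So few controls can miss the motor gene by chance, so if it doesn't appear, sequence just that gene in more lineages.

If no candidate holds up, use long reads or map the suppressor by transduction with linked markers. Frozen early rounds are worth testing too, since the first clones to regain flagellin will have the fewest mutations to sort through.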